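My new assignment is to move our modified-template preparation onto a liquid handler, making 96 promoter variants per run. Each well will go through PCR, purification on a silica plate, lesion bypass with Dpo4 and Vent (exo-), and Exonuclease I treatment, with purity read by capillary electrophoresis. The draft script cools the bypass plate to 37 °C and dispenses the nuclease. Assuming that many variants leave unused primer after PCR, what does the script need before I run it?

I need a silica cleanup immediately after bypass, to remove the polymerases and dNTPs before any nuclease is dispensed. In this enzyme mix, direct digestion at 37 °C can yield primer dimers when primers and dNTPs remain, and Exonuclease I leaves those duplexes intact. The evidence is hands-on experience, not a controlled test, but I will act on it, and a robot runs the same chemistry. I will have the script bind, wash and elute every well, add magnesium-containing exonuclease buffer, and only then dispense the enzyme.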